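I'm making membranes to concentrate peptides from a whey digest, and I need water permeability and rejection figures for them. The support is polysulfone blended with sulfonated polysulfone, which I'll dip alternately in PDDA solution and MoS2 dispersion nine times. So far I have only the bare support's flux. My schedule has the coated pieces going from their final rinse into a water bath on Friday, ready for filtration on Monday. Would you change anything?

Add one step on Friday. Between the final rinse and the bath, give the pieces 10 minutes at 60 °C. Keeping them continuously wet protects the pores and limits MoS2 restacking, but a coating that has never dried can lift off this support in water. Monday's figures could then describe a partly bare filter. Do not leave them to dry fully, since dehydration ruins the support's permeability.

With free PDDA, expect the step to cost roughly two fifths of your permeability. If possible, switch to PDDA-functionalized reduced graphene oxide of about the same sheet size as your MoS2, which roughly halves that loss. Free polymer seems to leave aggregates that restack as they dry.

This advice rests on visual observations at one drying condition, so soak an unheated piece separately and inspect both baths for brown film. Calculate permeability as volume/(area × time × pressure) for coated and bare pieces, heated and unheated. Any loss beyond the bare support's suggests restacking. Before running whey, confirm that steady-state polyethylene glycol rejection is unchanged by storage.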